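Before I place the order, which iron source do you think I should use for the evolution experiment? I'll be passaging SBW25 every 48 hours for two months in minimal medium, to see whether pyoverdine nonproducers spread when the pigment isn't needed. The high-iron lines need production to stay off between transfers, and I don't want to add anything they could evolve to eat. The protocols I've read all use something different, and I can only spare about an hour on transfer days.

Order ferric chloride hexahydrate and start at 100 µM. Get ferrous sulfate heptahydrate to try alongside it. Neither adds carbon, whereas ferric citrate supplies something SBW25 can already eat.

Make a 100 mM ferric chloride stock in 0.1 M HCl, filter it and refrigerate aliquots in the dark. Add 1 µL per mL of medium on each transfer day, which takes only a minute. Avoid storing supplemented medium, because the iron precipitates and becomes less available as it ages.

Before starting, run two 48-hour passages beside a low-iron control, checking fluorescence per OD at 24 and 48 hours (excitation 400 nm, emission 460 nm). Iron quenches pyoverdine, so also check the supernatant for an absorbance peak near 400 nm. Include 2 and 20 µM ferrous sulfate, dissolved and filtered just before use. Although it oxidises in air, it can keep production off for two days at doses where ferric chloride fails, but this needs checking in SBW25. If production returns with both salts, try 50 to 100 µM ferric EDTA, which stays soluble and is very unlikely to become food.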